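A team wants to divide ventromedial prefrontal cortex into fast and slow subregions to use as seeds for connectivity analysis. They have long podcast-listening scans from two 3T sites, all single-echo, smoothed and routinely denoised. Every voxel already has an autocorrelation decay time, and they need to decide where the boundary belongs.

Measured autocorrelation is a variance-weighted average of neural and noise autocorrelations. Smoothing suppresses white noise, plausibly leaving slow artifacts near the sinuses. These lengthen decay while lowering tSNR, the mean before denoising divided by the temporal standard deviation. Hence a raw "slow" seed may simply outline poor signal.

Published findings vary, so first plot decay against tSNR. At each site, fit decay = α + β·tSNR and subtract the prediction. Correlate the two residual maps, and draw a boundary only where they agree, remembering that anatomical artifacts can also recur.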